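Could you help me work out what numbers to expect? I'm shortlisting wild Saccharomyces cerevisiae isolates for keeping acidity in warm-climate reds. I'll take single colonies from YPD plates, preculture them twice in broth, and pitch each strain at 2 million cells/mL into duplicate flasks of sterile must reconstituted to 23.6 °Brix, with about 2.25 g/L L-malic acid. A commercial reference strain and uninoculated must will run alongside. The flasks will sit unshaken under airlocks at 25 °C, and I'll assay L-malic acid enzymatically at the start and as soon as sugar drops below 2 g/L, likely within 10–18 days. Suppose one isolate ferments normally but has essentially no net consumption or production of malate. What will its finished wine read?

I picture myself as a malate molecule in this must. At wine pH, some of my neighbours are uncharged and can slip into the yeast, while others are made and released, but for this isolate those flows balance. I am not volatile, so the escaping CO2 leaves me behind, and I stay dissolved even if potassium bitartrate crystallises.

Could I meet a lactic acid bacterium during the 10–18 days? Malolactic fermentation could remove nearly all of us, but an appreciable loss needs roughly a million bacteria per mL. I am in sterile must, under an airlock, with yeast grown from a single colony. A stray Oenococcus would have to get in and multiply slowly against rising ethanol, and I am sampled as soon as the sugar is gone. That is very unlikely.

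Could I become more concentrated? The flask loses roughly a tenth of its mass as CO2, but the density falls almost in proportion, from about 1.10 to 0.99 g/mL. My surrounding volume changes by only a percent or two.

So I expect the finished wine to read about 2.25 g/L L-malic acid, roughly 2.15–2.35 allowing for assay scatter, essentially matching its starting value and the uninoculated must.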